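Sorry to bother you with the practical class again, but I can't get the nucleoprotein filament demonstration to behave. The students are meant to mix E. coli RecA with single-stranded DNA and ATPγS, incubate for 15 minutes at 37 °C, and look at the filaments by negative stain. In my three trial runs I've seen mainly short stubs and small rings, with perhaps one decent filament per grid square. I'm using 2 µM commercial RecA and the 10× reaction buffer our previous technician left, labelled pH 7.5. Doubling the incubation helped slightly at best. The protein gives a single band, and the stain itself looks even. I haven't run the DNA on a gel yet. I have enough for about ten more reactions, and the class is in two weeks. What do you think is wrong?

My first suspect is short or degraded DNA, since its length sets filament length, and rings are typical of unbound RecA. Run that gel before spending more reactions. If you see a smear, or it's an oligo, buy circular M13 ssDNA.

Next come the inherited buffer, which may lack magnesium, and aged ATPγS. Make fresh 25 mM Tris acetate, pH 7.5, with 2 mM magnesium acetate. Warm 2 µM RecA with 2 ng/µL DNA for five minutes, add fresh ATPγS to 1 mM, and incubate as usual. Keep to that ratio, about three nucleotides per RecA, because excess DNA also gives stubs.

Try everything fresh once, then swap each old component back singly, using four reactions altogether. If all fail, replace the RecA. Save your best grids as class backups.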